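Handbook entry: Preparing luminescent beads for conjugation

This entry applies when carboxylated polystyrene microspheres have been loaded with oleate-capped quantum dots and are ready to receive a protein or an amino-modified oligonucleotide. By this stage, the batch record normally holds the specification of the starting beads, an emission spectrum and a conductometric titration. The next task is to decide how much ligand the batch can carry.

Always measure coupling capacity on the loaded batch itself. The dots, although hydrophobic, collect at the surface, where they probably block carboxyls. Their oleate appears to add groups accessible only to protons. Titration can therefore climb while usable sites drop to about a third, and the starting specification misses the loss as well.

1. Set up replicate 5 mg portions of loaded and unloaded beads. Include no-EDC tubes to reveal adsorption, and beads swollen without dots to reveal solvent effects.
2. Activate for one hour with excess EDC/sulfo-NHS in MES at pH 5, so that the assay shares the chemistry of your conjugation.
3. Move the beads into phosphate at pH 8 and react overnight with N-APPA, an amine carrying a pyridyl disulfide. Include a higher dose, because only a saturated signal represents capacity.
4. Wash thoroughly, since leftover free reporter would be counted as bound.
5. Add about 4 mM TCEP for 45 minutes. This frees one 2-thiopyridone from each attached reporter.
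6. Pellet, wash twice, and pool these supernatants. Read the pool at 343 nm. The beads must be absent because they scatter and absorb light.
7. Calculate nmol/mg as 10⁶AV/(εlm). Here A is blank-corrected absorbance, V is pooled volume in mL, ε is 8,000 M⁻¹cm⁻¹, l is path length in cm, and m is bead mass in mg.
8. Record the result as an upper limit. Proteins and DNA are bulkier, so their input needs separate optimization.

For provisional planning, allow one-third to two-thirds of unloaded capacity, taking the lower figure for beads loaded by swelling. This range rests on limited evidence and must give way to your measurement. A less negative zeta potential is a warning, but a steady one does not clear the batch. Use electron microscopy, where available, to see where the dots lie.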